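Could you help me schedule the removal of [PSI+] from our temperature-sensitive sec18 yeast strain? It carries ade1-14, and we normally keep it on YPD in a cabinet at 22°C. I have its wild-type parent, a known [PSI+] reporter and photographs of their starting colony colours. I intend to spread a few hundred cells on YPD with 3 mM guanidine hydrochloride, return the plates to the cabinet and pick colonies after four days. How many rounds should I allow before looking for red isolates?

Settle the dose before counting rounds, because your first plates may give you nothing to pick. The familiar 3 mM is nearly harmless at 30°C, but around 22°C it can delay or prevent colony formation even in wild type. Diluted cells fare worse than streaks, so a successful streak would not validate your plan. Nor would an empty plate mean that your mutant needs Hsp104.

1. Choose the warmest temperature your allele comfortably tolerates, using 30°C if possible, and hold it in a controlled incubator.

2. If you must stay cooler, pour YPD with 0, 0.5, 1, 2 and 3 mM guanidine. Spot serial dilutions of mutant and parent, down to the sparse density you intend to spread. Put a duplicate set of the parent at 30°C. Normal growth there argues against a bad batch of plates.

3. Photograph colonies at matched times and keep incubating to see whether missing ones arrive late. For each strain, divide the dilution-corrected colony count with drug by that without. Take the highest dose that dependably yields isolated mutant colonies.

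4. Test whether that dose cures, since a lower concentration may leave too much Hsp104 activity. Take the reporter through about three single-colony passages at your chosen temperature, with an untreated line alongside. Compare the red fractions on drug-free YPD.

5. If it works, treat and score the sec18 strain likewise. Transfer when colonies have grown, however long that takes, because arrested cells do not dilute out prion seeds.

6. If no concentration allows both growth and curing, transiently express dominant-negative Hsp104, or overexpress normal Hsp104, and then lose the plasmid.

The cold effect is known only from qualitative plate assays in a few laboratory strains. There is no established temperature cutoff or dependable dose for 22°C, so let your pilot set the schedule.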